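Dear student,

Anyone assaying an iron-dependent enzyme would assume that extra iron can only help. Yet if the product contains an oxygen–oxygen bond, the supplement can leave you holding a rearranged isomer, probably because free iron cleaves that bond. You would deny that the enzyme makes its real product.

Chemists meet something similar when they link amino esters by long heating with base. Stereochemically pure ingredients can emerge as a mixture, probably because the base also plucks protons from the stereocentres. In each case, conditions meant to encourage a product divert it into something else. That brings me to your plan.

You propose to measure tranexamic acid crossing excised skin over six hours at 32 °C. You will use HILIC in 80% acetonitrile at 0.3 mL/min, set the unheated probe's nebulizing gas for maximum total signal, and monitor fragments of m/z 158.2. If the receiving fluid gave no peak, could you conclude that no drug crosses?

The gas is your extra iron or base, and the diverted product is the drug's acetonitrile adduct, probably favoured by incomplete desolvation. Turning up the gas can raise total signal while extinguishing 158.2, and fast LC flow worsens the imbalance. Permeable skin could look like a perfect barrier.

The enzymologist and chemist can turn to milder conditions, but your adduct may dominate even with low flows and maximum drying. The evidence comes from one instrument model, so scan a standard through your column and record both ions as you lower the flows. If the adduct stays ahead, use 199.3 → 95.1, calibrated against your labelled standard's adduct. Verify the limit in spiked receiving fluid, and report any blank result as below that concentration.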